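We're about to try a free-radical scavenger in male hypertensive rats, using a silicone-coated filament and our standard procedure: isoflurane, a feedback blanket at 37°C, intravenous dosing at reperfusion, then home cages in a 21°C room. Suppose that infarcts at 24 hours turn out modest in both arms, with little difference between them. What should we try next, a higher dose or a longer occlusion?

Before either, look at the stretch of the experiment that nobody is controlling. If a system is propped up while its own regulation is suppressed, removing the prop can shift every subject, including the controls. When that shift acts like the treatment, it leaves less room to show a benefit.

Your blanket is the prop, and thermoregulation probably remains blunted after the rats wake. A cool brain suffers less injury, so the vehicle group may be partly protected, and you could discard a useful drug. That is only a possibility, since the drug may simply not work.

Expect that rats maintained at 37°C can still fall to around 34.5°C about 45 minutes after reaching 21°C cages, even though isoflurane leaves quickly. The figure comes from rats without stroke, but a dip in yours is likely. Don't count on stroke fever, as even warmed hypertensive rats run at only 37–38°C after occlusion.

Pilot shams and strokes with implanted loggers sampling every five minutes. Give each cage a 37°C mat under half its floor for about six hours, log through 24 hours, and prolong warming if temperatures slip. Then test the original dose under measured normothermia.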